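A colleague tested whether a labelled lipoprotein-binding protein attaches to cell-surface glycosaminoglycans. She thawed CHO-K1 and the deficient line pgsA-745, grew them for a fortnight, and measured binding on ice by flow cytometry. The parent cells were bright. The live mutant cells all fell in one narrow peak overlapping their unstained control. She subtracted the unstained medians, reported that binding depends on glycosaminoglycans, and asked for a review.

Her conclusion stands. This comparison goes wrong when heparan sulfate-producing cells accumulate in the mutant flask, bind like the parent and make the two lines look alike. Such cells would have appeared here as a bright subpopulation. Instead, her mutant cells were uniformly at background in the binding assay itself, so no hidden mixture is masking the difference, and subcloning would add nothing. She should report the parent's corrected median minus the mutant's as her estimate of glycosaminoglycan-dependent binding under these conditions, and show both histograms.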